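Bacteria that fail to settle in a tube are easily misread as unable to stick together. Yet settling also requires them to meet and build clumps large enough to sink. Spun into a pellet, the same cells may resist dispersal. Any assay that adds requirements to the property under study can lose real positives.

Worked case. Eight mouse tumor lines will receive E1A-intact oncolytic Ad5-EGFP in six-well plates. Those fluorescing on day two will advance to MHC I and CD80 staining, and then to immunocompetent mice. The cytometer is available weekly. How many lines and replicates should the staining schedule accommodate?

The number depends on a filter with just such an added requirement. Entry corresponds to stickiness, and progression to visible EGFP to forming a sinking clump. A schedule built on green lines may therefore be too small. A mouse line lacking EGFP, hexon and killing can nevertheless express the early protein E1A, raise both surface markers and respond in vivo, although the evidence is limited to one line and backbone.

Whereas centrifugation supplies the bacteria's missing step, here one must measure an earlier event. Reserve space for all eight lines. Blot for E1A at 24 and 48 hours, controlling for carryover with an immediately washed sample. Cancel a line only if it is negative at 1,000 PFU per cell while permissive human cells are positive. Stain the rest at about 100 PFU per cell, beside mock cultures, in three independent experiments, gating on live cells and never on EGFP.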